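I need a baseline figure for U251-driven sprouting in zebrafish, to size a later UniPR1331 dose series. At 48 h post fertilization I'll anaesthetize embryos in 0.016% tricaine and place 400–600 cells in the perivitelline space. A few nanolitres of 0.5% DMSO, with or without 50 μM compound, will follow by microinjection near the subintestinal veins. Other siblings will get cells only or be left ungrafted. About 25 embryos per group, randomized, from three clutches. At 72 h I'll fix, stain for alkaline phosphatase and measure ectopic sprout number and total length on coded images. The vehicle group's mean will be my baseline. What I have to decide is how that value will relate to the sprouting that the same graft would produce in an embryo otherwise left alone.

The vehicle group differs from an otherwise undisturbed grafted embryo by a small dose of DMSO and a second injection. The question is whether either appreciably changes a day of tumour-driven sprouting.

DMSO can affect vascular development at sufficiently high, sustained concentrations. Here, a few nanolitres of 0.5% solution disperse into an embryo of roughly a few hundred nanolitres, giving something on the order of 0.01% before further loss to the water. Even the starting concentration is commonly tolerated as a continuous bath. A solvent effect is therefore very unlikely.

The second puncture could recruit macrophages and other sources of angiogenic signals, increasing sprouting. Alternatively, the fluid could displace tumour cells or let some escape, reducing it. To shift the mean materially, either effect would have to rival the continuous stimulus from 400–600 U251 cells. Every grafted embryo has already received a puncture and a cell suspension at about the same site, so a fine needle and a few more nanolitres add only a small, brief disturbance. Occasional embryos may suffer yolk damage or graft loss, but a consistent large shift is unlikely with competent injection. The cells-only siblings measure the combined effect of needle, volume and solvent directly.

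The vehicle mean should thus be approximately the same as the sprouting produced by the graft alone, for both sprout number and total length, with any difference probably small relative to variation between embryos. Both groups should lie well above the ungrafted siblings, which should have few or no ectopic sprouts. The vehicle mean and its spread are the appropriate baseline for sizing the dose series, since the treated embryos will receive the same injection.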